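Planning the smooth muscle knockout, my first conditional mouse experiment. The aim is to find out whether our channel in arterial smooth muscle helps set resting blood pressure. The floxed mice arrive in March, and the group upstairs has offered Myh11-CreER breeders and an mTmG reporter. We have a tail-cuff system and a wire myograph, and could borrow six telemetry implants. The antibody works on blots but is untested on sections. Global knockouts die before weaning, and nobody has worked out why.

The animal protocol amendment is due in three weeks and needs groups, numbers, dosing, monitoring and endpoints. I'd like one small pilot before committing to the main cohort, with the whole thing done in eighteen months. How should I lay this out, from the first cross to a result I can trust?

I'd delete in adults and measure pressure by telemetry, since tail cuffs miss small changes. Myh11-CreER also deletes in gut and bladder, where failure could explain the global deaths and distort pressure, so pilot for that.

- Months 1 to 6: Check which line upstairs has, since the original is Y-linked, restricting you to males. Cross Cre males to floxed females, then sons to flox/+ females. Compare Cre-positive flox/flox and +/+ littermates. Cross mTmG separately.
- Months 7 to 9: Pilot five per genotype, giving everyone tamoxifen at eight weeks (1 mg intraperitoneally, daily for five days). Follow for eight weeks, checking gut transit and necropsy findings. Blot cleaned arteries, since mTmG only reports Cre activity.
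- Months 10 to 16: Allow twelve per genotype (roughly 100 pups). Ten completers gives 80% power for 8 mmHg, assuming an SD of 6. Run four balanced, blinded batches, budgeting for implant refurbishment. Implant three weeks after tamoxifen, allow ten days' recovery, record for 72 hours, then do mesenteric myography. That leaves two months spare.

In the amendment, include surgical analgesia and daily weight, stool and abdominal checks, with euthanasia for 15% weight loss, persistent distension or urinary retention. Also list Itga8-CreER as your fallback, since it largely spares visceral muscle and works in both sexes.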